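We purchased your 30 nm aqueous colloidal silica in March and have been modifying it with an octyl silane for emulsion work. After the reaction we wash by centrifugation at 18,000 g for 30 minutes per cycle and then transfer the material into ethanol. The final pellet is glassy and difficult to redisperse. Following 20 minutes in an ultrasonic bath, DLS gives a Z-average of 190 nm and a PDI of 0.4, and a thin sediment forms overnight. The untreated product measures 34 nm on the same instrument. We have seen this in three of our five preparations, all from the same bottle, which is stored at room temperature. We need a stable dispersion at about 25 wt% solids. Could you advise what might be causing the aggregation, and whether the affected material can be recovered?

The most likely cause is the centrifugation. Hard pelleting presses the particles together, and leftover silane can then bond them permanently. Your 34 nm reading suggests the stock is sound.

To confirm this, measure DLS after the reaction and after each wash. If the size jumps on pelleting, switch to dialysis against ethanol or solvent-compatible ultrafiltration at about 100 kDa. If you must centrifuge, try 3,000 to 5,000 g while the particles are flocculated, wash with ethanol, and never let the pellet dry.

If the size is already high before washing, suspect silane self-condensation or too little alcohol to keep the modified particles dispersed. Add the silane slowly, diluted in ethanol, and try half the dose. Aggregation appearing only in ethanol suggests residual salt or a coating too hydrophobic for it, so dialyse further or try isopropanol.

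Partial recovery is realistic. Soak the material overnight in ethanol at 2 to 5 wt%, then probe sonicate in pulses on ice for 5 to 10 minutes. Spin at 2,000 g for 10 minutes and keep the supernatant. If it remains above roughly 100 nm, the aggregates are probably fused and a new preparation is the better option.

Concentrate to 25 wt% last, by ultrafiltration or gentle rotary evaporation without drying the walls, and check the solids by drying an aliquot.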